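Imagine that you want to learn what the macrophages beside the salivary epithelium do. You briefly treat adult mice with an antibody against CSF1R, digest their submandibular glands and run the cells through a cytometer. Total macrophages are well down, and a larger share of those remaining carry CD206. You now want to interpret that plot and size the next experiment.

Have the CD206+ cells been spared? You cannot tell yet. Their share rises whenever their neighbors disappear faster, even if they are disappearing too. Nor can you argue that both must vanish equally because both need CSF1R to develop. Building a population and maintaining it for a few days are different demands.

Expect the epithelial CD11c+ cells to fall markedly. For CD206+ cells, the evidence is mixed. They can be relatively spared with 0.75–1.4 mg total intravenous AFS98, or markedly reduced with 3 mg intraperitoneally. Please don't conclude that dose explains this. Route, sex, timing and gating vary too, and none has been tested as the cause.

So budget as though you will lose 80–95% of each. Try your own schedule on a few mice alongside isotype controls, count each subset per gland, and stain sections for F4/80 and CD163 to catch poor extraction. Then divide your cell requirement, including a safety margin, by each treated yield. Round up and take the bigger number, whichever subset it belongs to. Claim selectivity only if counts and sections both show it.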